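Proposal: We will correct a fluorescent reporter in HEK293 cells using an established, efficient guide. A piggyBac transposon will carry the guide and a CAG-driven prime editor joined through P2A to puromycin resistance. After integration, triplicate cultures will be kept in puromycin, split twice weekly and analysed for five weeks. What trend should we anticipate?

Review: Prolonged growth after a stressful manipulation can favour cells that escaped it. Bacteria given an antiviral defence operon sometimes yield only broken copies, possibly because working ones harm the host. Likewise, after transient polyethylenimine transfection, edited HEK293 cells lose ground beyond about 72 hours, probably to neighbours spared the toxic dose.

For that to happen, cells that missed the editor must be free to multiply. Here puromycin kills them, and resistance is translated together with the editor, so survivors can keep acquiring corrections. CAG also supports sustained editing where an integrated CMV promoter can disappoint. Predict a corrected fraction that climbs over the weeks, perhaps beyond half, and proceed as written.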